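When a method is assumed to reach an entire group, the members it misses are misclassified, and the group's contribution is underestimated.

In developing mouse cortex, small tracer injections fail to mark the earliest-born neurons. Anyone who assigns all unmarked cells to a second class, defined by different connections, can get the order of birth backwards.

In mouse hearts, a reporter for fibroblast activation overlooks most activated cells shortly after injury, probably because fluorescence appears late. Comparisons between bright and dark cells are diluted, although the same reporter performs well days afterwards.

**Exercise**

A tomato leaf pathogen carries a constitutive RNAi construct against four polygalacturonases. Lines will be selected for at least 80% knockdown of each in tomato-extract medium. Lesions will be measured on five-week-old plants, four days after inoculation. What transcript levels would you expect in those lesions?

**Solution**

Coverage is being borrowed from another setting, so some members may go untouched when it counts. As with the neurons, the gap can be selective, and as with the reporter, success on one occasion guarantees little. Some genes may stay low while others recover, leaving lesions that understate the family's importance.

Here the unit to check is the gene, and the variable is growth condition. Culture-silenced targets can even surpass wild type in leaves, so 80% is no forecast. Select lines from infected tomato, sampled early and on day four in triplicate. Normalize each target to fungus-specific references, and compare it with wild type from matching leaves.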